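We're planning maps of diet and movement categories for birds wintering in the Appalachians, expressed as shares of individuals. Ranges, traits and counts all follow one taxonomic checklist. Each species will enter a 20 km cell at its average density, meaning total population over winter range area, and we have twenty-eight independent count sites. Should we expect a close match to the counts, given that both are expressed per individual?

Mismatched species names are what most people would ask about first, but your shared checklist covers that.

What catches my eye is that a quantity measured on the ground is being imitated with a figure that never varies from place to place. Matching units doesn't make it accurate. An adjustment for commonness helps to the extent that common and rare things differ in kind, while its mistakes reach the result in any case.

Your densities will credit a blackbird that gathers in huge farmland flocks with the same numbers on a forested ridge. Its categories will be overstated there and the others understated, and you could misjudge which foods support the ridge's birds. Errors like that are probably why these maps often explain very little of the variation in counts. Expect a poor match for most categories. Nomads may be an exception, though that is known from experience rather than from this argument.

I would make the default map by giving every species one vote. Odd as it sounds, that usually comes as close to the shares of individuals, or closer. For each category, divide its number of species by the cell's total, including species with no population estimate. Use analysis of variance within your count sites to see whether log abundance differs among categories. Then compare both maps with the effort-corrected counts, on the same species, and keep densities only for categories where R² and slope support them. The evidence for this default is limited and may somewhat flatter equal weights, so run that comparison for every category you publish.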